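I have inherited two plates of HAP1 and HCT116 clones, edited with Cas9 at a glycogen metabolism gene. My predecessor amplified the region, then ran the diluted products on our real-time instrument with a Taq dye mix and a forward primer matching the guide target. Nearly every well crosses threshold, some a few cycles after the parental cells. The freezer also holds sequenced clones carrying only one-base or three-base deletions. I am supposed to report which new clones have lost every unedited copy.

Calling every rising curve an intact allele could throw away good knockouts. Taq can prime across a small indel in ordinary buffer, so a late curve might mean either scarce wild type or mismatched priming.

I need to test temperature and magnesium on the frozen mutants and parental DNA. My gradient will include Tm +4 °C, often a good choice for human qPCR targets. Heat suffices in some labs and fails in others, so I must check it here.

Our mix already contains magnesium, so I will build the titration from magnesium-free buffer, dye and Taq, covering 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 and 1.5 mM. Template stays at 0.5 ng per 25 µl and dNTPs at 200 µM, because they bind magnesium. A narrow window near 0.8–1.0 mM can keep mutants flat through 40–45 cycles.

I want three positive parental replicates, flat mutants and a detectable 1% parental spike. Then I will rerun both plates under old and new conditions, and sequence clones that have an outer product but no selective signal.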